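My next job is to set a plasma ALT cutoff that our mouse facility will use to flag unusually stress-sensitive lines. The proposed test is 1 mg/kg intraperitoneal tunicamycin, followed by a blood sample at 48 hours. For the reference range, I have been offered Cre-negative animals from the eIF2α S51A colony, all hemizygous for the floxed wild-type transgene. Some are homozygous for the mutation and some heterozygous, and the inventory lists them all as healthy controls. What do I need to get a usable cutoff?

ALT enters the blood from injured hepatocytes, so each value will reflect how that animal's liver copes with the challenge. An inventory describes only how it copes with rest. In this colony those differ sharply: rescued homozygotes undergo extensive hepatocyte death and die within three days at this dose, whereas most heterozygous carriers live.

If I pool them, failing livers could supply the upper tail, which is exactly where my cutoff sits. The facility might then pass sensitive lines as normal. Dropping animals that die would not fix this, because homozygotes still alive at 48 hours would remain in the data.

Could I qualify them by expression? A qPCR would not help, since a many-fold rise in liver eIF2α mRNA comes with less than a 50% rise in protein. Insufficient wild-type protein is the likely problem, but I can't exclude some cells going unrescued.

So I need to do the following.

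1. I will confirm genotypes with an assay that distinguishes the endogenous locus from the transgene, and take only heterozygous carriers from this colony for the reference.

2. I will add background-matched wild-type mice, because I can't assume one allele is enough for a facility-wide standard. If the two groups differ, the wild types will define the range.

3. I will list homozygotes separately as possible partial loss-of-function mutants. If we want their values, I'll first try sampling at 24 hours or sooner, or pilot a lower dose for later bleeds.

4. If anyone needs them as controls in a milder test, I'll run a few beside heterozygous carrier littermates for its full length, with humane endpoints. Weight, clinical signs and ALT, which is also my main readout, must match. Any new stressor, dose or duration means checking again.

I will request heterozygous carriers and wild types, and calculate the cutoff without the homozygotes.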